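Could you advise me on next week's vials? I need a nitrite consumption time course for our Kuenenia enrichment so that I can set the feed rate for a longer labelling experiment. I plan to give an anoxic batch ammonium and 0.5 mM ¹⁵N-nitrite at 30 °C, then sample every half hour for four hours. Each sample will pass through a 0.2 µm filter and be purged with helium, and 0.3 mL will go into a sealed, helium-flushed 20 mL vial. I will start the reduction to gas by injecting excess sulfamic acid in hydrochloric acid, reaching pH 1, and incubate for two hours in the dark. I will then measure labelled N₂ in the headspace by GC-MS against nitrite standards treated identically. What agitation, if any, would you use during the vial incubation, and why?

Agitation would help only if mixing, reaction or escape of N₂ from the liquid were slow compared with the two-hour incubation.

Gas escape depends on liquid depth. Assuming an internal vial diameter of 2 cm, the floor area is about 3 cm². The sample plus an assumed 0.1 mL of reagent forms a layer 0.4/3, or about 0.13 cm, deep. With an N₂ diffusion coefficient near 2 × 10⁻⁵ cm²/s, the slowest relaxation time in a completely still layer is 4L²/(π²D), or 0.4 × 0.13²/(2 × 10⁻⁵), roughly 340 seconds. The incubation lasts 7,200 seconds. Even doubling the depth, which would take five times as much reagent, gives 4 × 340, or about 1,400 seconds, still leaving five relaxation times. Only millilitre additions would change that conclusion.

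Solubility does not hold the product back either. The equilibrium concentration of N₂ in water is about 0.015 times that in the gas, so the dissolved fraction is approximately 0.015 × 0.4/19.6, or 0.03%. Shaking cannot alter that partition.

Poor mixing is similarly unlikely, since injection stirs such a small volume and diffusion across the shallow layer finishes the job. Excess sulfamic acid at pH 1 converts nitrous acid rapidly, typically within minutes, and the reaction occurs in solution without needing any gas to enter. Each N₂ takes one nitrogen from nitrite and one from sulfamate, giving mass 29. Any small, reproducible loss to side reactions should be shared by the identically treated standards, while filtration removes the cells and purging removes the labelled N₂ they have already made.

No agitation is needed. Left standing for the planned two hours, the vials can be expected, with high confidence, to reach essentially complete conversion and headspace equilibration.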